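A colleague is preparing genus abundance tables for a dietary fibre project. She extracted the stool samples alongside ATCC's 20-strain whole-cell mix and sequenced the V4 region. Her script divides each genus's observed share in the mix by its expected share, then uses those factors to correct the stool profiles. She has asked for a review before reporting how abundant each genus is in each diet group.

A whole-cell mock can depart from its label for reasons that belong to the product and do not carry over to specimens. This mix can yield about five times its nominal Bacillus share with methods that perform well elsewhere. Because shares sum to one, the remaining genera are pushed down. Her script would treat all of that as extraction bias and write it into the stool tables.

She should suspend the correction and test the control:

1. Extract this mix and another supplier's whole-cell mock in duplicate, using her kit and at least one alternative. Include blanks and sequence matching DNA standards.
2. Compute expected shares as cell fraction times 16S copy number, rescaled to total one, and divide observed by expected for each genus.
3. If every kit badly skews the ATCC mix the same way while recovering the other within about threefold, report the anomaly and discard those factors.

She can then present uncorrected profiles, acknowledging possible shared bias. Evidence for the Bacillus excess is limited, so qPCR and another lot are worthwhile checks.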